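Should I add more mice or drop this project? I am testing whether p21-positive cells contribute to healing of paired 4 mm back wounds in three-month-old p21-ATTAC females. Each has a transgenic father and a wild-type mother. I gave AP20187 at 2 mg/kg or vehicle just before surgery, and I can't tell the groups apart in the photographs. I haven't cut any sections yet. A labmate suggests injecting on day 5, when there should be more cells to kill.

Keep your schedule and repeat it in homozygotes, ideally with heterozygotes alongside. With wild-type mothers, your mice have only one copy, which likely provides too little caspase at that dose. Until you show depletion, the experiment is inconclusive, and adding similar mice won't fix poor killing.

Waiting until day 5 would add a second problem. The wound margin translates stockpiled p21 mRNA from roughly 90 minutes onward, and the cells' contribution comes early, however abundant they become later.

1. **Determine your breeders' copy number.** Use an assay that detects both the insertion and the empty locus, or genomic qPCR. For qPCR, ΔΔCt is (transgene Ct − reference Ct) in the test mouse minus that quantity in a known heterozygote. Expect 2^(−ΔΔCt) to be around two in homozygotes.

2. **Produce homozygotes for both treatments.** The yield is a quarter from heterozygous parents, half if one of those is replaced by a homozygote, and all if both are. Divide your target by the yield, then double it if you use only females.

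3. **Inject just before surgery again.** Add wild types receiving AP20187, and test timing in a separate day 3 group.

4. **Concentrate on days 1–3.** Normalize daily areas to each wound's day 0 size, and measure epidermal tongue length in early samples.

5. **Stain for p21 protein at about 24 hours.** RNA is misleading because intact skin contains it. Keep dermal and epidermal counts apart, since keratinocytes may survive, and draw conclusions only about depleted cells.

6. **Try an independent approach.** Compare the inhibitor UC2288 at 10 mg/kg on days 0–2 against days 3–5.

Experience across labs is mixed, and the caspase explanation is an inference from limited evidence. Heterozygotes might respond to higher or repeated doses, so use step 5 to judge what works in your hands. Aged skin and chronic wounds may also follow different timing.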